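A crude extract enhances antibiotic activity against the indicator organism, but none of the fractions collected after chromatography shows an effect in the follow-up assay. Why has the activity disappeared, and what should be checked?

Most likely the activity has been diluted below detection or lost during the workup. The quickest test is to pool a proportional aliquot of every fraction, including the flow-through and wash, and concentrate it to the equivalent of the original extract. Assay this beside fresh crude and crude that has had the same solvents, waiting time and drying without the column. Test everything with and without the same subinhibitory antibiotic concentration, and include solvent blanks.

If the pool is active, the compound was probably spread too thinly, so retest the fractions at five to ten times the concentration. If they remain inactive, two components may be needed together. Leaving one group of fractions out of the pool at a time will locate them.

If the pool is inactive but the treated crude works, the compound probably stayed on the column, decomposed there or was never collected. Very polar compounds leave C18 with the solvent front, which often goes to waste, and are better handled by ion exchange or HILIC. Hydrophobic ones may need a methanol or isopropanol strip, and a little DMSO to redissolve after drying.

If the treated crude is also inactive, suspect instability, and test heat, pH and drying separately. Clavulanate, for example, degrades readily in acid or alkali. Work cold and near neutral pH, leave out TFA, and assay the same day.

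Should none of that explain it, the original effect may have come from salts, pH or residual solvent. An extract of uninoculated medium is a useful control if your material comes from a culture. A known potentiator will also confirm that the follow-up assay is working, though only a weak or diluted one tests its sensitivity. If you are following a β-lactamase inhibitor, try the highest β-lactam concentration that still allows even growth, since partial inhibition may go unseen at a low dose.

For the next run, find the highest dilution at which the crude still works, and load enough to stay above that limit after a tenfold loss. Start with four to six coarse step fractions, and keep some crude frozen for comparison.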